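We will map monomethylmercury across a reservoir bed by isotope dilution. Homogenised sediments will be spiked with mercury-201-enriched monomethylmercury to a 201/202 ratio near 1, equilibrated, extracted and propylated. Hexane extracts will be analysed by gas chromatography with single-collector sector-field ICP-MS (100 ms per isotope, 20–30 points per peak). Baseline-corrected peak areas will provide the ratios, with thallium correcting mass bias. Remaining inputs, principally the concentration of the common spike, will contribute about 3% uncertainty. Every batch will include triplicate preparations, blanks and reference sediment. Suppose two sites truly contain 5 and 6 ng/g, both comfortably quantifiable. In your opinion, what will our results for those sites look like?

I need to resolve a 20% difference, so I first wonder about reading the isotopes sequentially while the peak changes. That skews individual ratios, but with 20–30 points per peak, the errors on the rising and falling sides largely cancel in the areas. I would expect roughly 1% ratio precision, becoming about 2% in concentration at this spiking level, far too little to hide the difference.

Next I consider what the handling does. Adsorption to glass, incomplete propylation and hexane evaporation affect the equilibrated spike and native compound alike. Extraction or reagent impurities could methylate some inorganic mercury, which the spike would not correct. But if methylmercury is around 1% of the total, even 0.05% conversion adds only about 5%, probably similarly at both sites. Nothing here suggests the heavy inorganic contamination that would make this decisive.

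Finally, an error in the common spike moves both results by the same proportion, so it cancels in their comparison.

I expect results close to 5 and 6 ng/g, each with a standard uncertainty of roughly 0.2 ng/g. Triplicates should agree within a few percent, and the sites should be clearly distinguishable, with the second about 20% higher.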